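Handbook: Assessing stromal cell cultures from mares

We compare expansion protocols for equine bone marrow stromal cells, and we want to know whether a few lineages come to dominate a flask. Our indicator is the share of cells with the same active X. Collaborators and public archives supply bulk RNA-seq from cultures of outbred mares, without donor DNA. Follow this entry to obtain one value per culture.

1. Call SNPs after correcting mapping bias. Keep the best-covered site per gene, with ten or more reads per allele and a cross-sample mean reference fraction of 0.40–0.60. This limits technical distortion.
2. Mask pseudoautosomal and escape regions, since they are expressed from both copies.
3. Convert reference fractions to x = max(r, 1 − r), because phase is unknown. Using ten or more SNPs, find the maximum-likelihood μ (0.5–1) for Normal(x; μ, σ) + Normal(x; 1 − μ, σ).
4. Most importantly, apply that same calling, filtering and fitting to the two horse autosomes that best match the X in length. Some libraries are imbalanced genome-wide, perhaps from pooled donors, and a sharp, uniform X signal can then pass for lineage dominance.
5. Fail any culture scoring 0.60 or higher on either autosome, as its X value cannot be trusted to count cells. This limit is a rule of thumb, so check that most cultures fall beneath it.
6. Record μ as an approximate cell share for passing cultures. Request donor DNA when heterozygous X sites are scarce, because a nearly clonal culture looks homozygous in RNA.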